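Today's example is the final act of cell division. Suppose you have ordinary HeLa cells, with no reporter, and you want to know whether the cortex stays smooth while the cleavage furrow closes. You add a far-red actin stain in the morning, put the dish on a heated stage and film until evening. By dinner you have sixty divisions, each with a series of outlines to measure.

Those outlines arise from dye molecules binding the very filaments that hold the cell in shape. SiR-actin binds tightly enough to stabilise them. Six hours at merely 100 nM can give you clumps and blebs, and with verapamil you may see blebs in an hour. You would be filming your own stain's effects. So reach for SiR-XActin, whose weaker grip gives even labelling with less disturbance. Use 1 µM, wait two hours, add no verapamil and never rinse it away. That advice rests on its developers' evidence, so watch solvent-only cells alongside in transmitted light.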